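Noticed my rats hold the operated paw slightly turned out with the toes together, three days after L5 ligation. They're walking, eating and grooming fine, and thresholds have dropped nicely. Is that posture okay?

Yes, that's the expected posture after L5 ligation. A mildly everted paw with the toes held together is characteristic of the model, and probably reflects both guarding and the loss of some L5 motor supply. With normal walking, eating and grooming, and thresholds down, your rats sound on track. The posture may ease or persist for weeks.

What would be different is a rat that drags the leg, knuckles over or can't bear weight on it. That suggests L4 damage, usually from stretching or touching it during surgery, and the animal should be excluded and assessed under your welfare protocol. Toe chewing, sores, swelling or continuing weight loss also warrant a call to the vet.

Carry on with your planned testing, noting posture and checking the toes whenever you weigh them. For von Frey, wait until the paw is resting on the mesh and aim for the same plantar spot each time, since eversion changes which skin is easiest to reach. The posture can also reveal which rats were ligated, so keep your withdrawal criteria fixed and previous scores out of the tester's sight.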